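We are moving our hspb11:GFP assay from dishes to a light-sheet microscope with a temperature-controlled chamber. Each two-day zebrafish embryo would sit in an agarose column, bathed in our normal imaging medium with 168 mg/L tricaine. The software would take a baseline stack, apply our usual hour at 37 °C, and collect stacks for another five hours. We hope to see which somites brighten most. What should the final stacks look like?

Expect them to show no detectable rise over unheated controls. Your medium contains about 643 μM tricaine, which abolishes this reporter's response when present during the heating hour. Delivering the heat in a microscope does not get around that, and neither does flushing the chamber afterward. The reporter is probably responding to the extra muscle activity that mild heat provokes, which anesthesia prevents.

Rearrange the run as follows.

1. At 48 hours post-fertilization, heat free embryos for one hour at 37 °C in medium without tricaine. Keep unheated siblings in the same medium to serve as your baseline.
2. Return them to rearing temperature, still unanesthetized.
3. After 4–5 hours, anesthetize and mount each embryo just before its stack, alternating between groups.
4. Use identical laser power and exposure, and compare the groups somite by somite. You can expect clear induction.

If following one mounted embryo through the heating seems essential, run a pilot first. Prepare heated and unheated groups, each with and without 643 μM buffered tricaine, at 20–30 embryos apiece. Wash all of them when the hour ends and image them identically 4–5 hours later. Compare heated with unheated separately for each medium. If only the drug-free embryos respond, tricaine is masking the reporter. If both respond equally, it is acceptable under your conditions. If neither responds, fix the heating or detection. A lower dose or a different anesthetic would need the same check.

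Should you also care why the block occurs, include a heated and unheated pair paralyzed with alpha-bungarotoxin. A lost response supports a requirement for muscle activity, whereas a preserved one points to another action of tricaine.

Your question about which somites brighten most needs only the endpoint, so heat the embryos in dishes and use the light sheet for readout.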